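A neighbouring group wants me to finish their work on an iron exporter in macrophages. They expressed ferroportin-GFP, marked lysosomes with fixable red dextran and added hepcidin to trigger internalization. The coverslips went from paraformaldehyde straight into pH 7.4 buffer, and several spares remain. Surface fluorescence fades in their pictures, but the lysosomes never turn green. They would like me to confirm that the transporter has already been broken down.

These coverslips never met detergent. That catches my attention because GFP is acid-sensitive, and fixation followed by pH 7.4 storage doesn't guarantee that it will shine inside lysosomes. Before saying "broken down", I'll permeabilize spares at room temperature with 0.25 mg/mL saponin in neutral PBS for 20 minutes. Then I'll measure GFP above background in dextran compartments against untreated spares, matching exposures and neutral imaging buffer. A gain would mean hidden tag. It wouldn't prove that trapped acid was responsible, and with so little precedent I can't assume macrophages will show one.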